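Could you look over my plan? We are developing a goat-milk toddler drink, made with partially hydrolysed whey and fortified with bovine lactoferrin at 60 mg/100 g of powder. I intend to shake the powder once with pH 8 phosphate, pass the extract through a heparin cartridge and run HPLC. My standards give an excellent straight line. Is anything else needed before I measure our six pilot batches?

First spike this powder before extraction, because standards cannot reveal preparation losses. Recovery is 100 × (spiked − unspiked) / added. Plain phosphate often works, but laboratories disagree widely on hydrolysed formula, for untested reasons. Start with two warm extractions.

Below about 90% recovery, switch to pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. At your level, consider two or three extractions. Heparin binding tolerates this urea, the additives work best together, and raising the pH reduces recovery. The recipe rests on one laboratory's evidence, so repeat your spikes afterwards.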